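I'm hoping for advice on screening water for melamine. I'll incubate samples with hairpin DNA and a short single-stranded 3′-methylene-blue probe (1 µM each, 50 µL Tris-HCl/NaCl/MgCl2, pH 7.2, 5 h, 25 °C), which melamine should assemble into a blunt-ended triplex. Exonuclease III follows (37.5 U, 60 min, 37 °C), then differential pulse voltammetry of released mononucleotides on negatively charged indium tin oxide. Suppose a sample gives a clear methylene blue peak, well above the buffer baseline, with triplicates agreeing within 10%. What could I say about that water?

The peak reports probe digestion. Intact DNA is repelled by the negative electrode, whereas a methylene blue mononucleotide reaches it much more easily. Melamine promotes that release by giving exonuclease III a blunt, paired 3′ end.

Exonuclease III prefers duplex DNA but can also attack single strands, and 37.5 U for an hour could release some label without melamine. However, a buffer blank containing the same DNA and enzyme undergoes that reaction too. Extensive digestion would raise the baseline and compress the response, rather than lift a sample well above it. To explain this peak, the water would have to accelerate background digestion substantially, which is unlikely for ordinary water in a buffered reaction with salt and magnesium supplied.

Another substance could also assemble the probe. If recognition relies on thymines, mercury(II) is a candidate because it bridges thymine pairs. Assembling an appreciable share of 1 µM probe would probably take more than the low nanomolar or smaller amounts in ordinary water, so this is mainly a concern for industrial or mining effluent.

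Provided the baseline is that complete reagent blank, the water is a presumptive positive and probably contains melamine above the assay's detection limit. The triplicates show that the response is repeatable, but do not establish a concentration or whether the water is safe. Standard additions to the same water would give a concentration estimate, and LC-MS/MS should confirm any result used for a health or regulatory decision.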